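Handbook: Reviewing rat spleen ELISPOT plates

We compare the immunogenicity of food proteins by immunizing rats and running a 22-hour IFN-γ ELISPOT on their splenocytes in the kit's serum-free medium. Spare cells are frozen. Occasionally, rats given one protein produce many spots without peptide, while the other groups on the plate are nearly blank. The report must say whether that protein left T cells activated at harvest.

Most people would subtract the background and report lingering activation. However, serum-free media can contain proteins, and one immunogen may prime cells that respond to an ingredient. Clean neighboring groups cannot exclude this, and subtraction may remove real responders.

1. Prepare RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids, and standard pyruvate and penicillin-streptomycin. Omit serum, albumin and substitutes, since they could reintroduce the stimulus.
2. Split every rat's thawed cells between RPMI and kit medium. Repeating both prevents freezing from explaining a difference.
3. Plate 400,000 cells per well with no peptide, irrelevant peptide or matching peptide (20 µg/mL). Stop within 24 hours, because longer protein-free cultures may fail.
4. Check viability and a positive control, because the limited supporting evidence comes from mice.
5. Compare each rat's background and matching-minus-no-peptide count. If background recurs only in kit medium and the specific response survives in RPMI, report medium-dependent background and move all groups to RPMI. Background in both makes activation in vivo more plausible, though unproven.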